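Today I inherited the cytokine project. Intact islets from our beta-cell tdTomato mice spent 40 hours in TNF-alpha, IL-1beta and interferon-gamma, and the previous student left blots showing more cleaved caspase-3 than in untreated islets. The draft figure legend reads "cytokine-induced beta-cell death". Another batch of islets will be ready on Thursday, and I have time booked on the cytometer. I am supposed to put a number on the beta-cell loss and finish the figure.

That legend claims more than a mixed lysate can show. This cocktail can kill roughly half of an islet's cells, with losses among beta and non-beta cells alike. Even streptozotocin, with its GLUT2 entry route, can go from selective at about 1 mM to killing nearly everything at 1.5 mM overnight. I have to measure selectivity under our conditions, especially as those expectations come from a single laboratory.

On Thursday I'll set up cytokine and vehicle dishes. At harvest I'll keep the medium, since dead cells shed into it, and combine it with the trypsin-dispersed islets. With a bright viability dye and debris gated out, I'll count live red, live non-red and dead cells. I can't type the dead ones because tdTomato disappears as they die.

All three groups go into the denominator. Dividing each live percentage by its vehicle counterpart gives that type's survival, provided beads show comparable recovery. I'll plot both ratios. If both drop, the legend becomes "islet-cell death", and any selective model will need a fresh titration at lower doses.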